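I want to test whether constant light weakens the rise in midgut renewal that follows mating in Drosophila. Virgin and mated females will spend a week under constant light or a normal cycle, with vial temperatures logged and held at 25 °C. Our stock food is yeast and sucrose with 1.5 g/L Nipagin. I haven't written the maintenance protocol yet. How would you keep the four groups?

Heating from the lamps is the familiar trap, but you're already controlling temperature in the vials. Think instead about how one of your factors affects the container as well as its occupants. That can expose a baseline group to an unplanned stimulus, leaving little contrast for a second factor to modify.

Mating brings larvae, and their feeding probably stops microbes from coating the food. Without them, your virgins may suffer microbial stress and renew their guts faster. The mating effect could then look small under both lighting schedules, and you'd wrongly decide that light is irrelevant.

Build the protocol around keeping virgin vials free of slime, which ordinary preserved food doesn't guarantee. Pilot virgins under both schedules at your intended density, looking for film every day. If either develops it, start all four groups on 3 g/L Nipagin with equal solvent, and confirm that the film stays away without harming survival or laying. Flip everyone every one or two days, note each surface, and commit beforehand to excluding and reporting slimy vials.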